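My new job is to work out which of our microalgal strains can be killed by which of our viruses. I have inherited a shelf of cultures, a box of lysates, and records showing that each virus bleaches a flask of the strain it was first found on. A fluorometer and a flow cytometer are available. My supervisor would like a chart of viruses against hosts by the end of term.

I should run every pairing in both soft agarose and liquid, and chart the outcomes separately. Flasks alone could hide much of the lysis on less susceptible strains, while plates occasionally miss something too. The evidence comes from Ostreococcus, so only my own paired tests will show the gap here. Piloting on the original hosts would probably just give reassuring agreement.

Both arms need the same starters, lysates, light and temperature. I will set exponentially growing cells in 0.15% agarose, add two 3 µl drops per virus, and grade the clearing a week later. Flasks get about 10^6 cells and 10^7 particles per ml, followed by fifteen days of fluorescence curves relative to controls.

Virus production gets its own column, as ln(final/initial particle concentration), with increases checked by titration on the isolation host against a cell-free control. Where the arms conflict, I will repeat with dilutions and look for single plaques. Persistent conflicts are "assay-dependent", and two negatives mean "no detected lysis". Any alga that will not form a lawn gets several liquid doses and a liquid-only conclusion.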